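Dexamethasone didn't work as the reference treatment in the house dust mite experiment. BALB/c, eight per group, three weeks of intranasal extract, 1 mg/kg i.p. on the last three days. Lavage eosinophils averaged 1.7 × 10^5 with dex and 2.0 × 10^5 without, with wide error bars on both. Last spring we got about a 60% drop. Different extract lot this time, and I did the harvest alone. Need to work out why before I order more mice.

My best bet is that harvest variability hid the effect. With wide scatter and eight per group, I may not have excluded a sizeable drop, so I'll first see whether the confidence interval includes 60%.

1. Uneven lavage or processing delays are likeliest. I'll plot each mouse against recovered volume and harvest order, then rescore the slides blind. A clear fall in eosinophil percentage despite noisy totals would implicate recovery. Next time I'll get help, alternate groups and keep samples on ice.

2. The new lot may give a less steroid-sensitive response. I'll compare Der p 1, protein and endotoxin on the certificates, and neutrophils against last spring's slides. More neutrophils would support this, and I'd then titrate the lot or switch.

3. The dex may have been underdosed. I'll check its age, dilution, salt versus base calculation and timing. Any recorded spleen or thymus weights should be clearly lower with dex. If they aren't, I'll make fresh dexamethasone sodium phosphate.

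If the records don't settle it, I'll pilot both lots, if any old extract remains, with and without fresh dex, using five or six mice per group and weighing thymuses. Should dex shrink the thymus but spare the eosinophils, I'll try 3 mg/kg or treat throughout the final week.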